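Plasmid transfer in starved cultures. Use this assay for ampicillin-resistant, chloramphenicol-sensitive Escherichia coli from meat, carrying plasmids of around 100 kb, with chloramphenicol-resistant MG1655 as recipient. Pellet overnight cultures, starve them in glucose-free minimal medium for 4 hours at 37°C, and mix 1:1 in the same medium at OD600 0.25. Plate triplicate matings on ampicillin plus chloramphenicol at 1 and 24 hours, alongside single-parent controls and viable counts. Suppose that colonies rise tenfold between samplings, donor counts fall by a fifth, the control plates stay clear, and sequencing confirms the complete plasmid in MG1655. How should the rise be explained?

Finding the complete plasmid in MG1655, with clear single-parent plates, establishes that the colonies arose by transfer rather than by mutation of either parent. It does not by itself identify the route, or show that each colony represents a separate event.

The fall in donor counts raises the possibility that dead donors released plasmid DNA which recipients then took up. To explain the rise, transformation would have to supply about nine tenths of the final colonies. MG1655 is not appreciably naturally competent under these conditions, and the protocol includes no competence treatment or electroporation. A plasmid of about 100 kb is also easily broken and transforms poorly even into prepared cells. The available DNA is therefore very unlikely to contribute measurably, whereas conjugation routinely delivers plasmids of this size intact. Adding DNase to a parallel mating would confirm this, but the interpretation does not depend on it.

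Alternatively, transconjugants formed in the first hour might simply have multiplied. A tenfold rise requires about 3.3 doublings. The medium has no carbon source, and four hours of starvation should have exhausted any carryover and completed most residual division. The lost donors amount to only a tenth of the mixed population, and even perfect recycling of their biomass would support roughly a tenth more growth among the survivors. Rare transconjugants have no evident way to monopolise those nutrients, and the recipient viable counts would reveal any general expansion.

The rise is best explained by continued conjugation during starvation, with transconjugants accumulating between 1 and 24 hours. Neither transformation nor outgrowth is likely to account for much of it. A tenfold increase over a 24-fold longer period does not mean that transfer accelerated: the average rate after the first hour is about 40% of that during it.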